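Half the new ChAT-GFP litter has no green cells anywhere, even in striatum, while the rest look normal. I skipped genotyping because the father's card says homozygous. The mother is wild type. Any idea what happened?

The father is almost certainly hemizygous and the card is wrong. A hemizygous male crossed to a wild type gives half green and half negative pups, just as you see, whereas a homozygote would pass the transgene to all of them. It's an easy labeling error, because ordinary transgene PCR doesn't distinguish one copy of the insertion from two.

Run a GFP PCR on a few dark and green pups, with an internal control band. Leftover tissue will do. If the dark pups lack the transgene, that settles it. Check the father's ear tag against the card too, in case males were swapped, and whether the mother was housed with another male.

If the dark pups do carry it, the much less likely explanation is transgene silencing. Stain their striatum with anti-GFP alongside a green littermate to look for weak expression, and switch to a breeder whose offspring express reliably.

The green pups are fine to use, since they are hemizygous just as you planned. You can keep breeding this male, but correct his card, genotype each litter and allow for twice as many pups. If you want a true homozygote, confirm him by copy-number qPCR or a test cross, and check any brothers whose cards make the same claim.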